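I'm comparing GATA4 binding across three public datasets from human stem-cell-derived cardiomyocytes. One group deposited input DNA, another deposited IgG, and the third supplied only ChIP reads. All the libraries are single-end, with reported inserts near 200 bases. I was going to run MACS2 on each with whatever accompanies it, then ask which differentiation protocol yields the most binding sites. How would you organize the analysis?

That ranking could reflect the controls more than the cells. Without a control, MACS2 judges a site against the ChIP's surrounding 10 kb. With one, the control supplies the local rate, and underestimates can admit enough noise to multiply the calls.

Build a common baseline by running all three without `-c`, using `--nomodel --extsize 200 -q 0.05 -g 2.7e9`. Next, rerun the two controlled datasets, changing only `-c`. Filter every list against the blacklist. To expose borderline calls, also try `-q 0.01` and `-g 2.45e9` and look for large swings.

Within each dataset, split the peaks into shared and run-specific groups, since good shared peaks can carry an overall quality score. Measure each group's summit-to-flank coverage and its GATA motif enrichment over matched random regions. A control is useful if it removes artifacts or adds distinct, motif-rich peaks. If it adds mostly flat, motif-poor ones, use it only to flag obvious pileups.

Start your comparison from the uniform baseline, verify known cardiac targets, and report all counts. The evidence for inflation comes from one factor in liver, so these checks must establish whether it affects your cells.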